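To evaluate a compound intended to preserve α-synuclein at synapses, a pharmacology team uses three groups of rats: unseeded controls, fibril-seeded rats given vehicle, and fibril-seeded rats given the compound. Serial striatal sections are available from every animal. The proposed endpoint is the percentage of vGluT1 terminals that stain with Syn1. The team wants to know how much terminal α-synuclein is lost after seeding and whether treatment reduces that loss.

Immunofluorescence reports the epitopes that an antibody can reach, so a signal can fade either because protein has gone or because its binding site is covered.

**1. How could the proposed endpoint mislead the team?**

Syn1 attaches to residues 91–99 at the margin of the fibril core. Aggregation may cover that site and inflate the apparent loss. A compound that merely kept the site exposed could then appear to preserve protein. Scoring terminals as positive or negative can magnify the error, because a moderate change in brightness carries many across the cutoff.

**2. How should the measurement be made?**

The essential addition is an antibody to a well-separated site outside the core, such as residues 130–140. Confirm that it recognizes rat α-synuclein, and check both antibodies on knockout tissue where available.

Take three adjacent series per rat. Label the first with vGluT1 and Syn1, the second with vGluT1 and the C-terminal antibody, and the third with pSer129 to confirm pathology. This separation prevents same-host cross-detection and competition near the C-terminus.

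Draw terminal boundaries from vGluT1 only, record terminal density, and measure α-synuclein intensity minus background. Derive each antibody's cutoff from its own negative control and use it for all three groups. Average within each rat. For each antibody and seeded group, report the positive fraction and the percent intensity loss, 100 × (1 − seeded group mean / unseeded mean).

**3. What would justify saying that the compound works?**

Both antibodies should show intensity loss in the vehicle group and less loss with treatment. Those paired estimates should be the primary endpoint. A benefit confined to Syn1 might reflect epitope exposure.

Support for masking is still sparse, so the team should check that the antibodies label similar fractions in unseeded rats and that the conclusions hold at other cutoffs. C-terminal signal can also fall through truncation, and showing that the preserved protein is soluble requires biochemical fractionation.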